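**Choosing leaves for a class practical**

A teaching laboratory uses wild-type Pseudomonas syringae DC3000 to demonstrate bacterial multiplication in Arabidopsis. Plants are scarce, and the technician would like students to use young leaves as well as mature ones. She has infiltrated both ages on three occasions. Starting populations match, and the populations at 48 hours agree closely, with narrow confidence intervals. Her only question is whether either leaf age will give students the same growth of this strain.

Most people would compare mean log₁₀ CFU/cm² between ages, and here that is correct. A coronatine-deficient strain becomes necessary when equal counts are used to infer equal basal resistance, because DC3000 can conceal differences, probably by suppressing salicylic acid defenses. The technician, however, asks only about growth of the wild type itself, which her counts measure directly. She should calculate the young-minus-mature difference, confirm that its interval lies within the error acceptable for class, and use both ages. Age effects vary between laboratories, so anyone adopting the practical should check their own plants.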